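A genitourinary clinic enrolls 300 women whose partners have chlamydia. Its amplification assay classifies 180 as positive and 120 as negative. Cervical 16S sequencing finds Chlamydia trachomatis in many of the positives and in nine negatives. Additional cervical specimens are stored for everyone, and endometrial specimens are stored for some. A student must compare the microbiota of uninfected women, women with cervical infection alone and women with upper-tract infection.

Question 1. The clinical assay needs far fewer organisms than sequencing does. Does that make the reads in the nine women contamination?

No. A detection limit concerns material in the tube, and a different swab, a different site or a low burden could cause a miss. Estimate the infected proportion of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, clinical sensitivity Se and specificity Sp. Taking p as 0.60 and Sp as 1, sensitivities of 98%, 95% and 90% give about 3%, 7% and 13%. Nine of 120 is 7.5%, so missed infection is a sufficient explanation. Deleting the reads would probably leave infected women among the controls.

Question 2. How should the student establish who is infected?

Before fixing the groups, she should verify that her database assigns chlamydial variants, since vaginal databases may not, and search every library. The decisive step is replicate, species-specific qPCR on separately extracted cervical specimens from negatives with reads, plus their endometrial specimens where available. She should expect most to confirm. That expectation rests on little evidence, so she must also run blanks and women negative by both methods. Similar positivity in those women would weaken the confirmation. Comparable reads in sequencing blanks, or reads clustered beside heavily infected samples, would favor contamination.

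Question 3. How should she form and check the final groups?

Confirmed women join the infected group, with their initial labels saved for a sensitivity analysis. Endometrial status is assigned separately. Anyone whose endometrial status is unresolved stays in the infected-versus-uninfected comparison but leaves the analysis of spread. Clinical positives without reads remain infected, because sequencing can miss well over a third of infections. Finally, she should check that read abundance increases with qPCR burden among infected women, expecting only moderate agreement. Her report should acknowledge that DNA does not prove the organisms were alive.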